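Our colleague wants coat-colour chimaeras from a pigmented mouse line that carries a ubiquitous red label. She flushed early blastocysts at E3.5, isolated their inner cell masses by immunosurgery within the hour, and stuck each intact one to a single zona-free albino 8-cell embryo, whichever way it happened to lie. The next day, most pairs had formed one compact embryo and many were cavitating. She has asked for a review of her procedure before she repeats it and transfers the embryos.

A hasty review would fault her for pairing at random and send her off to breed a reporter line that she does not need.

Orientation matters when an intact inner cell mass (ICM) has reached about E4.5 and its primitive endoderm has sorted into a polarised layer on one face. That face must then touch the host. If it points outward, it stays on the surface where trophectoderm should be, and the embryo can implant but fails to reach term.

Her ICMs, however, came from early E3.5 blastocysts and were used straight away. Their endoderm precursors are still mingled with the epiblast precursors, so there is no endoderm face to position. Such ICMs can give live chimaeras without being oriented, and she should go ahead as before.

1. Flush the donors at E3.5 and isolate the ICMs promptly by immunosurgery.
2. Remove the zonae from the 8-cell hosts.
3. Place one ICM and one host in M2 containing phytohaemagglutinin, for which 300 µg/ml is a workable concentration.
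4. Nudge them together, with any side of the ICM touching, until they adhere.
5. Rinse in M2, culture each pair in KSOM under oil, and check that the partners are still attached.
6. After about 24 hours, transfer the embryos to the oviducts of day-one pseudopregnant recipients.
7. Keep a few in culture for 48 hours and stain them for CDX2 to confirm that continuous trophectoderm encloses the donor cells, since a cavity alone does not establish this.

Her red label is sufficient, because she only needs to tell donor from host. The advice would change if she held the donor blastocysts in culture for another day, as the endoderm could then form its layer. With her present timing, the procedure is sound.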